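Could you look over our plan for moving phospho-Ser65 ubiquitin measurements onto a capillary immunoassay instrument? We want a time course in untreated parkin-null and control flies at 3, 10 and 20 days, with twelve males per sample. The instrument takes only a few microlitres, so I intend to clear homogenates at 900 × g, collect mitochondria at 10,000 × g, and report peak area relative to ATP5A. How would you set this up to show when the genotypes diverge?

The change that matters most is to feed the instrument whole-fly detergent extract. Your proposed pellet can lack most of the mutant's excess signal, which could make the genotypes seem to diverge late or never. That excess resides on distended, ruptured muscle mitochondria, which probably separate differently from healthy ones, although the route of loss is unknown. A sensitive detector cannot recover what went into the waste. Nor will ATP5A warn you, since those organelles are poor in it.

1. At each age, place the twelve males directly in 180 µL of ice-cold RIPA with protease and phosphatase inhibitors. Use 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS.
2. Homogenise with 1.4 mm ceramic beads for 10 seconds, three times, cooling after each. Allow 10 minutes on ice for extraction.
3. Clarify at 21,000 × g for 5 minutes. Move 90 µL to a fresh tube, repeat for 10 minutes, and retain 50 µL.
4. Verify the extracts once on a conventional blot, with 30 µg in LDS buffer. Add Pink1-null flies for specificity and wild types kept on 5 mM paraquat for three days as a known positive.
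5. Check the instrument's detergent limits, then dilute mutant extract in its recommended sample buffer to find the linear range. Carry both controls over to these runs.
6. Integrate the Pink1-dependent signal and divide it by the total-protein measurement. Compare genotypes within each age, since ageing itself raises the mark.

You should already see a clear difference at three days. Young controls may read at baseline, which you should report as below detection.

If you still want a concentration step, test the starting lysate against every sediment and supernatant from both genotypes at each age. Adopt it only where the genotype difference comes through intact.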